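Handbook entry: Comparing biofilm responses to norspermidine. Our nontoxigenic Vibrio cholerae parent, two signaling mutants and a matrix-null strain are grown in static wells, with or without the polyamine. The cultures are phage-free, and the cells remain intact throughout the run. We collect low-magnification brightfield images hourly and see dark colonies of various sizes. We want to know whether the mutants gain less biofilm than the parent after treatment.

Ordinary thresholding is appropriate here. Counting all dark objects becomes misleading when extensive lysis, as under phage attack, drives matrix-deficient cells into large aggregates that pass for biofilm. These cultures contain no phage and do not lyse, so that cause is absent.

1. Invert the images and correct the background, so that uneven lighting does not contribute to the score.
2. Blur lightly and apply one fixed threshold to all wells, so that every strain is judged alike.
3. Median-filter the mask to remove pixel noise, and inspect a few overlays to confirm that faint colonies are captured.
4. Keep large objects. An upper area limit has no purpose here and could discard the best-developed biofilms.
5. Sum the inverted intensity inside the mask, since this reflects both colony area and darkness. Use blanks and the matrix-null wells as routine negative controls.
6. Calculate the treated-minus-untreated difference for each strain at matched times, and compare each mutant's gain with the parent's across independent cultures, because colonies sharing a well are not independent replicates.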